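Yeast extract contains traces of benzoate-like compounds, which may explain why a plasmid for importing benzoate and joining it to coenzyme A can be unclonable even without inducer. The supposedly silent genes are probably expressed just enough to lock up the bacterium's small stock of that essential cofactor.

I've also been reading about a plant hormone receptor redesigned to answer to a different chemical. At high doses the old hormone still triggers it weakly, probably because the pocket keeps some affinity. In both cases, something counted as off seems only to be low. Now for my schedule.

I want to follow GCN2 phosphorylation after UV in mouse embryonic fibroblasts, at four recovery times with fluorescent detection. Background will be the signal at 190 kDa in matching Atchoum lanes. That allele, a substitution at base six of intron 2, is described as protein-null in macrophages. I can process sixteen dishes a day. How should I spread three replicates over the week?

Every number depends on a slightly altered gene yielding nothing, and slight alterations tend to leave a remainder. Like the promoter and the pocket, this splice site is still there, as are all the coding exons. If my background contains real signal, I'll subtract too much from wild type, and replication will just repeat the error.

In fact, Atchoum fibroblasts show GCN2 both before and after UV. The analogies can't tell me how much, or whether it works. So Monday goes to a pilot with wild-type, Atchoum and validated exon 12 deletion fibroblasts, untreated or given 50 mJ/cm² and 30 minutes of recovery. I'll lyse directly in denaturing buffer and probe parallel membranes for total and phosphorylated GCN2. The replicates can follow on three separate days, with background taken from the deletion.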